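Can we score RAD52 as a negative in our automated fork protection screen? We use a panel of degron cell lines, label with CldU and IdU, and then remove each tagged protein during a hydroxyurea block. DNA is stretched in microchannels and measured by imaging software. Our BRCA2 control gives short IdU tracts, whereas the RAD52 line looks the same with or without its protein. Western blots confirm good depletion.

Not yet. Your BRCA2 control shows that the platform detects loss of both nascent strands. If MRE11 removes only one from a reversed fork, the other still stains, and the software records a full-length tract. S1 nuclease exposes this by cutting away the leftover single strand.

Repeat the block with and without 50 µM mirin, and include unstalled cultures. Permeabilise for 5–10 minutes in sucrose buffer containing 0.5% Triton X-100, then wash. Apply 20 U/mL S1 for 30 minutes at 37°C in 30 mM sodium acetate, 10 mM zinc acetate, 50 mM NaCl and 5% glycerol, pH 4.6. Keep a buffer-only partner for every condition, then wash and stretch.

Look for mirin-sensitive shortening that emerges only with S1, relative to equally digested undepleted cells. Because S1 also cuts daughter-strand gaps, confirm nascent-strand exposure by non-denaturing IdU staining after a 20-minute pulse. Use neutral comets to pick a time before breaks form.

The RAD52 fibre evidence is sparse and inhibitor-based, so let these controls establish whether your degron behaves similarly.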